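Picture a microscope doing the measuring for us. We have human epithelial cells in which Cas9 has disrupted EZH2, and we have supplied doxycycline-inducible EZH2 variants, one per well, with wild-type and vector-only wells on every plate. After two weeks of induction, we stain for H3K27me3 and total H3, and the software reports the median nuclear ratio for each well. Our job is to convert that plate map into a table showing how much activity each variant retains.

Most people would first reach for the vector-only wells and call them zero. But think about what is in those nuclei. Without EZH2, EZH1 protein can build up, perhaps by occupying the vacant PRC2 partners. Restore an EZH2 that assembles, even a useless one, and EZH1 drops. Your supposed blank can therefore be brighter than an inactive variant. Weak enzymes vanish, and inactive ones go negative, tempting you to call them special dominant negatives. Imaging inherits this problem because it lives in the cells.

So give every plate wells expressing catalytically dead EZH2, such as Y731F, after checking your isoform's numbering. Match induction near endogenous levels, then use your nuclear ratios to compute 100 × (variant − dead)/(wild type − dead).

Confirm expression and assembly for each construct, including the dead one. A variant that fails either test may leave EZH1 high, so flag it and compare it with vector alone.

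This gap has no established general size, and EZH1's responsibility is unproven. Keep the vector wells to measure it, and blot for EZH1 alongside.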